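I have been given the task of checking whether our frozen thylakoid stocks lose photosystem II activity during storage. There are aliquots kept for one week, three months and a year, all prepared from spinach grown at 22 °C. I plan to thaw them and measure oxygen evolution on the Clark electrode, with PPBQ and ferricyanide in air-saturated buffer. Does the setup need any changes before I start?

Freeze-thawed membranes on an electrode make me think of light-driven oxygen uptake, which can hide working PSII in conifer thylakoids. If I were comparing pine across seasons, I would purge everything with nitrogen. With other conifers or cold-stressed plants, I would first compare air and purged aliquots.

These stocks come from warm-grown spinach, though, and air-saturated buffer is adequate for spinach thylakoids. I will go ahead as planned, keeping chlorophyll, temperature and light the same, and compare the dark-corrected initial slopes across storage times.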